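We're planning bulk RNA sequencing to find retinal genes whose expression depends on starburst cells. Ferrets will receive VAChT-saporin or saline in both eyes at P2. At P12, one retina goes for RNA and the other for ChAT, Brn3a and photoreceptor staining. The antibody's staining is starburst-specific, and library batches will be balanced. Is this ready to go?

You will measure the entire tissue while checking the survival of only three of its populations. Specific staining can't cover the rest, because it says little about which living cells admit a toxin or succumb to it. Any class that vanishes unnoticed takes its transcripts along, and they appear downregulated.

Horizontal cells are the ones I would worry about. Limited evidence in neonatal ferrets shows that this treatment can, for unknown reasons, deplete them as much as starburst cells, even when photoreceptors stain normally and most ganglion cells remain. Your checks could all look acceptable while horizontal cell genes entered your list as starburst-dependent.

Expand the histology before making libraries. Section the P12 retinas vertically, add calretinin, and measure thickness with DAPI. Count horizontal cells separately where the inner nuclear layer meets the outer plexiform layer, at equivalent eccentricities in both groups. Express every class's loss relative to saline animals and set it beside the ChAT loss. Since reduced expression can imitate death, check any shortfall with calbindin too. If it holds, call your genes treatment-responsive, and reserve "starburst-dependent" for those confirmed by a more selective manipulation.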